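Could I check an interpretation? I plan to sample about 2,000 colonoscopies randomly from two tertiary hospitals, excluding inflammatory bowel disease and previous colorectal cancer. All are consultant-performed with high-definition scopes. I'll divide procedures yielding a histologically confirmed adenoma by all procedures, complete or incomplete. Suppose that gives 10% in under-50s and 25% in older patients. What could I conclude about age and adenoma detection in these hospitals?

Your denominator includes incomplete examinations, so I'm wondering whether unexamined bowel could produce that gap. For a true 25% to appear as 10%, you would have to miss 60% of the younger patients with adenomas. Consultants usually reach the caecum in roughly 90% or more of procedures, and even an incomplete examination covers some colon. If a tenth of the younger group's procedures were incomplete and found nothing at all, correcting for that would only move 10% to about 11%. Completion also tends to be poorer in older patients, which would narrow your gap. So that can't account for it.

As for chance, if about 500 of your patients were under 50, the 95% intervals would be roughly 7–13% and 23–27%, which are well apart.

You can conclude that, among eligible colonoscopies at these two hospitals, adenomas are detected about two and a half times as often in patients aged 50 or over, an absolute difference of 15 percentage points. That fits the usual rise in adenoma prevalence with age.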